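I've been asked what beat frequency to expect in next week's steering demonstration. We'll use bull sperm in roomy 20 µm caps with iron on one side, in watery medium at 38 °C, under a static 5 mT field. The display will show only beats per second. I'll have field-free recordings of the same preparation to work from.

This means predicting a restrained swimmer's behaviour from a less restrained one's, which makes me pause. A flagellum is sensitive to how its base is held. With these very caps, applying the field can lift speed by some 60%, probably because reduced head swing changes the waveform. If I were forecasting arrival times, my recordings would mislead me.

But that gain comes from extra distance on each beat, and it can only spoil a prediction involving distance or speed. Our display counts beats, whose rate the field leaves essentially unchanged. Cavity shape does affect the rate, but the caps are the same throughout. I'll read the frequency from the field-free recordings and give that as the expected value, probably somewhere near 11 Hz.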